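A rule modelled on ordinary successes throws away the extraordinary ones. Biochemists often accept a drug's binding site only if the drug stops a reactive analogue from labelling it. For weak, oily drugs, true sites can fail, possibly because both molecules fit at once.

Cell biologists often accept a mammary progenitor only if it grows into a visible organoid. Progenitors with small clones are missed until the seemingly blank wells are replated. Either way, the mistakes all land on one kind of case.

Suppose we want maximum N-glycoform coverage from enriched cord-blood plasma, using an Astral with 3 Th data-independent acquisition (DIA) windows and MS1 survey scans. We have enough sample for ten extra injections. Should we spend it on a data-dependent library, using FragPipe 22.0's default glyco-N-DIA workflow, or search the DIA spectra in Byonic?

The first route preselects what can be recognised, so any class failing selection becomes invisible throughout. Our unblocked sites, our small clones, are glycans without identifiers in the UniMod registry. That workflow identifies them and then omits them from the library. Expect something approaching half the identifications to go, leaving a misleadingly conventional profile.

Neither ten injections nor a longer glycan list repairs that. Choose Byonic, which gives roughly twice the library's matches and four times DIA-Umpire's; MSFragger treating DIA as data-dependent scarcely gives any. Derive precursors from MS1, use 10 ppm precursor and 20 ppm fragment tolerances, filter to 1% false discoveries, and verify important glycans through their Y ions.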